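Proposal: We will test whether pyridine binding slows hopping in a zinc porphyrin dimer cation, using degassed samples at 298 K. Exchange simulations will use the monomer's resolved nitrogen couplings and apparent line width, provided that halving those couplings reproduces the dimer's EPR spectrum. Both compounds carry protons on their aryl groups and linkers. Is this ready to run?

Review: Not yet, because one width is borrowed and never tested. Whatever a model wrongly fixes, its free parameters must compensate for. Similarly, presetting how many spots attract people's memories of dot positions can misplace the fitted spots.

Here the width hides proton couplings, which hopping averages. Simulations will probably be too broad, inflating the rates and distorting pyridine's apparent effect.

Passing the halving test establishes neither negligible protons nor fast exchange, since proton narrowing and hopping broadening probably cancel. Nitrogen-only simulations can still fail. Please measure the proton couplings by frozen-solution ENDOR, exchange the largest alongside nitrogen, and refit the monomer's residual width, with and without pyridine, before fitting rates.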